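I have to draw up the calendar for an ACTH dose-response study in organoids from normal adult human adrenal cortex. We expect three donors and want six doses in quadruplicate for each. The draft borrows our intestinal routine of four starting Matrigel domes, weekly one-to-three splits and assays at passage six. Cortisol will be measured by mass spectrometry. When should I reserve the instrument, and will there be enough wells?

All of this arithmetic rests on a growth rate taken from a different tissue. Regular splitting in gel works when the culture is full of stem cells, each able to start over alone. If organoids are instead put together from cells with limited capacity to divide, the gel probably frustrates their assembly, and the projected multiplication may become a loss.

That's my position with adult adrenocortical cells. Embedded in Matrigel, they grow adherently and most don't make it through passaging. The calendar would promise a surplus, and I'd reach the booking without my 24 wells per donor. Even under good conditions their expansion falls markedly after passage three, which I couldn't have guessed from looking, since the organoids can keep their appearance for months.

I'll rebuild the schedule around self-assembly in matrix-free suspension. I'll coat 24-well plates with 1.6% Pluronic F-127 for two hours at room temperature, wash twice with PBS, and start as many wells of about 30,000 cells as each specimen allows. Cells recovered divided by cells seeded will set each donor's split ratio and timing. I'll reserve the instrument once I have the first of those counts, with every ACTH treatment finished by passage three.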